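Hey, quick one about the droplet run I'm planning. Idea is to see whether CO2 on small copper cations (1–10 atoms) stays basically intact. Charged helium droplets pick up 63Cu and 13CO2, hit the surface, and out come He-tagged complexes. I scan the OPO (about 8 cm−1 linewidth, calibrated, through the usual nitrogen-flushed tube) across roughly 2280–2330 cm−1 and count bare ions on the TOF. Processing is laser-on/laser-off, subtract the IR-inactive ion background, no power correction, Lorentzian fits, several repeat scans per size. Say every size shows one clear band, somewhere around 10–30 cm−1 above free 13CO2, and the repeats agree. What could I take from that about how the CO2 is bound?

Let's put free 13CO2 on the board at about 2283 cm−1, which places our bands around 2293–2313 cm−1. Linear CO2 attached to a cation through one oxygen typically shifts modestly upward like this. If copper donated enough charge to bend it, the antisymmetric stretch would fall by hundreds of wavenumbers, and dissociation would remove that mode altogether.

Could the light path shape the band? Ordinary CO2 in air absorbs increasingly towards the top of our scan, and we aren't correcting for power. But our signal comes from ions absorbing light and shedding helium, so lost power can only weaken it. To create a false peak, it would have to carve deeply into a much broader real absorption. With a flushed tube and bands below the strongest atmospheric lines, we would expect at most some skewing of the highest bands. Even then, the complex would still be absorbing where intact CO2 does.

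Could the helium supply the shift? It binds appreciably to the smallest copper cations, but typically moves a ligand stretch by only a few wavenumbers. That matters for fine comparisons between sizes, but is far too little to disguise bent CO2.

We should also ask what the window leaves out. Bent CO2 or a carbonyl product would absorb below it, so we can't exclude an additional activated population. Cold droplets can also trap an intact complex behind a reaction barrier. That limits how far we generalize, without changing the assignment of the band we see.

So we can conclude that every size from one to ten atoms forms a complex with intact, essentially linear CO2, most likely bound end-on through oxygen, mainly by electrostatic and polarization forces with little back-donation. The detected CO2 is not appreciably activated under these conditions. With an 8 cm−1 linewidth, we should avoid interpreting size differences of only a few wavenumbers.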